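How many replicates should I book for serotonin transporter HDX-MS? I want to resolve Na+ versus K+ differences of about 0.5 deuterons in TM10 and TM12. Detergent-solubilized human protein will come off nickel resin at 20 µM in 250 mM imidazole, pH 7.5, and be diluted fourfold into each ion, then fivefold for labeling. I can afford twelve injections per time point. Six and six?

Best answer: Your error budget assumes that an ingredient common to both groups contributes nothing to their difference. If it affects just one group, it produces a systematic offset, and more replicates merely make that offset more convincing.

You'll equilibrate in 62.5 mM imidazole and label in 12.5 mM. Imidazole increases uptake in TM10 and the TM12/C-terminal helix in K+, with no substantial effect in Na+, for reasons unknown. Six and six could give you a precise overestimate of potassium-induced flexibility.

Because the same carryover can affect the two states differently, spend your twelve as four sets of three. Dialyze into each ion with detergent and lipids fixed, confirm ligand binding, and run each with and without pH-matched imidazole at your carryover concentrations. The bias is the ion difference with imidazole minus that without. For independent samples, its standard error is √Σ(s²/n) over the four conditions, where s is the standard deviation of n replicates. Base your ion claims, and any further booking, on the imidazole-free pair.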